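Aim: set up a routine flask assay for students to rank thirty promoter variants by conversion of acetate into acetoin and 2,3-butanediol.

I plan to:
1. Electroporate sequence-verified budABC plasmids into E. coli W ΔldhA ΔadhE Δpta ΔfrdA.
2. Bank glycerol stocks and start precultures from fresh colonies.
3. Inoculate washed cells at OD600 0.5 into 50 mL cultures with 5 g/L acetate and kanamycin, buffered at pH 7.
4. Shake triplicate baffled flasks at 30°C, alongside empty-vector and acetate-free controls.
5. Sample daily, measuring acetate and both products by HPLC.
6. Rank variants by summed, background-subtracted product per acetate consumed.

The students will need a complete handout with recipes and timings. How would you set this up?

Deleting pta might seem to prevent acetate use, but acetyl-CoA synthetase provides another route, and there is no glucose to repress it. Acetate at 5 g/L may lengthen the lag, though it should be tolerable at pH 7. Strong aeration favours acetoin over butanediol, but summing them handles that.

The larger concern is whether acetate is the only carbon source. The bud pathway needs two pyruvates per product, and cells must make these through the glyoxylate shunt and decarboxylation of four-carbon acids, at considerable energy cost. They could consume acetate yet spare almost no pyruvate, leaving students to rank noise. Which supplement would ease that shortage without replacing acetate as the substrate? Several grams of yeast extract would supply pyruvate independently, so flasks might make nearly as much product without acetate as with it. Subtraction would expose this but leave little to rank. A small dose of aspartate feeds the strained four-carbon pool directly while adding far less carbon.

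I would therefore use defined medium: mineral salts, trace metals, a standard vitamin mix, 100 mM MOPS at pH 7, 50 mg/L kanamycin, 6.9 g/L anhydrous sodium acetate and about 0.9 g/L aspartate, also present in acetate-free controls. Students streak on day one, preculture on day two, inoculate on day three and sample daily for four days. Since the best dose is uncertain, first confirm with a strong and a weak promoter that product clearly exceeds background.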